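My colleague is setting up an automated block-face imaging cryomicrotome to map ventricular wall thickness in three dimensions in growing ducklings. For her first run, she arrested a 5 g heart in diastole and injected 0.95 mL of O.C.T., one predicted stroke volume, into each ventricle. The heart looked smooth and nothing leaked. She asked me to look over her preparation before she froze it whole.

One stroke volume is commonly taken as a cautious fill, yet it can burst the right ventricle during freezing. A sound appearance now is no guarantee, since the likely cause is medium expanding after the wall stops stretching. Automated imaging would simply record the tear.

She should draw each ventricle down to about 0.47 mL before freezing. That is half of 0.175 × M^1.05 mL, with heart mass M in grams, and should leave the chambers distinct. Support for this fraction is preliminary, so she should check it on spare duckling hearts.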